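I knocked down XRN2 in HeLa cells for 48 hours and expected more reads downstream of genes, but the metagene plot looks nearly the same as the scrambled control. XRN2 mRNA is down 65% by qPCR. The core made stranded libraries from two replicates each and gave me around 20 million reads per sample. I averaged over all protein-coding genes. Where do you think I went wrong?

My best bet is that too much XRN2 protein remains. A 65% drop in mRNA can leave plenty of enzyme, and even good RNAi often gives modest termination defects. Run a western, aiming for about 90% depletion. If it falls short, try two independent siRNAs at 10 to 20 nM, transfect again at 48 hours and harvest at 72 to 96.

Next comes the library type, so ask the core today whether they used poly(A) selection. The downstream RNA that XRN2 degrades generally lacks a poly(A) tail and would have been discarded. Use rRNA-depleted chromatin RNA or a 10 minute 4sU pulse, with three replicates at around 50 million reads.

Averaging all genes can also bury the effect. Replot your existing data using well-expressed genes with no neighbour within 20 kb downstream, aligned at the poly(A) site. For each, divide the signal in the next 5 to 10 kb by that in the gene body.

Before sequencing again, do random-primed RT-qPCR on nuclear RNA about 1 and 5 kb past ACTB and MYC, normalised to an intron and with no-RT controls. A rise there points to the libraries or analysis. If it stays flat despite good knockdown, move to an XRN2 degron line, or combine RNAi with catalytically inactive XRN2 D235A.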